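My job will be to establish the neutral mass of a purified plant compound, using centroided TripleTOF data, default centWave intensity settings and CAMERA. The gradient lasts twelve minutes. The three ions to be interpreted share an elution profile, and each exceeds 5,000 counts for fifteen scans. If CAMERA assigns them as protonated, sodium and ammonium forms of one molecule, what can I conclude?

A preset rule stands between the raw data and my answer, and such rules can drop valid but atypical cases. Pruning animal-centred categories from a gene function catalogue, for instance, also deletes real plant functions filed beneath them.

Here centWave's prefilter could remove faint adducts, depriving CAMERA of the partners it needs. But it only rejects traces lacking three scans at intensity 100. Even my weakest ion has fifty times that intensity for five times as many scans.

So the default keeps all the evidence I need. I'll run it unchanged and, if the three assignments agree, report the neutral mass as supported by three co-eluting ions.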